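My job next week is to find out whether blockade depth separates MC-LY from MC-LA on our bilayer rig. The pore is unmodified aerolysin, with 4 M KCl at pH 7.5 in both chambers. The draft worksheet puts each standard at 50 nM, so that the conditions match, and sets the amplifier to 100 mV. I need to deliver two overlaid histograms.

Matching concentrations looks fair, but these congeners tolerate different loadings. MC-LA works at 50 nM. At that concentration MC-LY gives blockades with two levels, and the pore often fails to reopen, particularly at lower voltage. I would have no single depth to assign to those events. My main edit is therefore to cap MC-LY at 25 nM.

I also want both recordings at 160 mV, where their depths are distinguishable. At 100 mV, MC-LY events are too long and infrequent for a dependable histogram. The support for that is only qualitative, though a look at my own traces at both settings would check it.

If a histogram fills slowly, I will examine the current before touching the pipette. Steps call for dilution and another recording at unchanged salt and voltage, and I will keep the weaker solution if the share of stepped or stuck events drops. For single-level events that clear promptly, more recording time is worth trying.

I am changing the worksheet to 25 nM MC-LY and 50 nM MC-LA, both at 160 mV.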